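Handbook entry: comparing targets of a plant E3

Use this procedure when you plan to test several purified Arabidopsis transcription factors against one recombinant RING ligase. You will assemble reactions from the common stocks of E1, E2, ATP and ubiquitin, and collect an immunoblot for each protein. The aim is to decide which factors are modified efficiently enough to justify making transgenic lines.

1. Take untagged ubiquitin from the freezer. The His6 form can disguise a good substrate: SCF-Fbxw5 modifies the kinesin MCAK weakly with it, but much faster with untagged. This isn't established for our plant ligases, so treat it as a risk to guard against.

2. Probe for the transcription factor and include a lane without E3. This reveals ligase-dependent products without needing a ubiquitin tag.

3. Keep the E2 and substrate concentration constant, and sample before conversion levels off. Long incubations can conceal differences in speed.

4. To use His6-ubiquitin for comparisons, first run both forms at equal concentrations and matched times on each weak target and a strong one, following steps 2 and 3. This shows whether any slowing is selective or general.

5. If some targets slow, repeat the comparison with untagged. If all slow, switch or validate a fresh stock. If none slows, keep the stock for those reactions.

6. Accept clear ligase-dependent His6 ladders as evidence of modification, but retest faint or blank ones with untagged ubiquitin before abandoning a target.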